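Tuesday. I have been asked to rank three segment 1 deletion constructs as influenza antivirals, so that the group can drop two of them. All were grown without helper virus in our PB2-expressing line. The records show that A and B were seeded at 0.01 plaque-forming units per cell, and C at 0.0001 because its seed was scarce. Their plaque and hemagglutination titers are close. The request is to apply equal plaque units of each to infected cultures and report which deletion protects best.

A segment whose protein comes from the producer cell is no longer needed for growth there, so neither titer has to track it. That worries me about C. At 0.0001, most early infections involve one particle. If that particle lacks the deleted segment, so will its progeny, round after round, whereas co-infection at higher multiplicity restores it. C could have a normal titer and suppress over ten times less well, and I would blame its deletion for a production problem.

I need comparable batches before I rank anything.

First, I will expand C's seed, check its segment content, and grow each construct at 0.1, 0.01, 0.001 and 0.0001. I will harvest each culture at its own plaque titer peak, since activity decays afterward.

Second, I will run RT-qPCR on released particles, using a primer across each deletion junction, plus assays for segments 5 and 8. My ratio is junction copies divided by the mean of those two references. If they agree while the ratio falls, I will suspect segment loss. I need replicates because qPCR and plaque counts can vary by 40–50%.

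Third, I will check all segments for new deletions by RT-PCR, remembering that a clean gel cannot show that every particle carries the construct.

Fourth, I will test interference in cells without PB2, including a challenge multiplicity of 0.01, because a heavy challenge can hide differences. I will count output plaques on cells without PB2 too, since hemagglutination includes defective progeny.

Finally, I will choose each construct's batch on interference, supported by RNA and titer together, and rank those batches. RNA alone could favor a heavily seeded but weaker batch. Any change of seed or scale means checking again.

The evidence for this loss is narrow and inferred from bulk RNA, so my own screen must show whether it affects these constructs.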